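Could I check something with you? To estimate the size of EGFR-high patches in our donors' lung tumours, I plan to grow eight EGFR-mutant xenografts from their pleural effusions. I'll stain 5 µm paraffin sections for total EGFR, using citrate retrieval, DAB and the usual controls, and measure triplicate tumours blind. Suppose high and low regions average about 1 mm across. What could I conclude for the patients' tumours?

Let's follow one cell from the patient to the slide. It leaves a solid tumour and floats in pleural fluid, alone or in a small clump, having already lost its original neighbours. We drain it, spin it, mix it with other cells and inject it into a mouse. It may remember its EGFR level, through gene copy number or a heritable expression state, but it carries no record of how wide its old patch was.

Most of its companions probably die. If it survives, its daughters accumulate nearby, and if they inherit its expression level they form a new patch. A 1 mm sphere holds very roughly half a million cells, or about nineteen doublings from one founder. Its size depends on how many cells engraft, how much they mix, how quickly they switch state and when we harvest. Mouse vessels and stroma also shape local expression. In the patient, patches developed over months to years with different constraints, so a severalfold difference is entirely plausible. Triplicates could agree closely simply because we grew them the same way.

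At harvest, our cell waits for formalin, and a slowly fixed centre can stain differently from the rim over millimetre distances. That would mainly produce a concentric pattern, so it is an unlikely explanation for an interspersed mosaic in promptly fixed, thinly sliced tissue.

We could conclude that these effusion-derived cells form EGFR-high and EGFR-low regions about 1 mm across in sections of mouse tumours. That fits locally inherited expression, although it doesn't prove it. It does not estimate patch size in the donors, because the original architecture was erased and a new one grew. For that, we need the same staining on their resections or large surgical biopsies, ideally spanning a centimetre or so. Needle cores are about as narrow as the proposed patches, and effusion cell blocks lack the spatial information.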